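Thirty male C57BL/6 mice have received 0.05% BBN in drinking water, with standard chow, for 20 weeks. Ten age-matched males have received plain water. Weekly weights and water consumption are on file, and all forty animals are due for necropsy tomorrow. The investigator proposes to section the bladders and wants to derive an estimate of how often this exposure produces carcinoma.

Section the bladders as proposed, and report the number of mice with bladder carcinoma divided by the number examined. This follows from how the tumors arise.

BBN is swallowed and metabolized, and its active metabolite is excreted in urine. It therefore passes the lining of the renal pelves and ureters before being stored in the bladder. Which site develops cancer depends on strain, sex and diet.

A bladder count represents the disease only if the bladder is the main site. That condition fails in female BALB/c mice on this dose and standard chow. Most develop carcinoma of the renal pelvis or ureter by 17–20 weeks, few have bladder cancer, and early deaths are common. Their kidneys and ureters must be sectioned to find the likely cause of decline.

These animals are C57BL/6 males. Their target is the bladder, and upper tract tumors are not expected within 20 weeks, so the ordinary calculation applies.

1. Perform the routine gross necropsy, then inflate and fix each bladder and section all of them in the same way.

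2. Have the slides read blind to treatment, distinguishing dysplasia, carcinoma in situ and invasive carcinoma. Decide beforehand which categories count as positive.

3. Give each mouse one outcome, however many lesions it has. With x positive mice among n examined, the estimated incidence is p = x/n.

4. Treating mice as independent makes x a binomial count, so attach an exact binomial 95% confidence interval.

5. Account for every animal. All thirty treated mice have reached the endpoint, so n is 30 if every bladder is readable, and there are no missing deaths to allow for.

6. Calculate the same proportion for the ten controls, and compare the groups with Fisher's exact test.

The result estimates bladder carcinoma incidence at 20 weeks for this strain, sex, dose and diet.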